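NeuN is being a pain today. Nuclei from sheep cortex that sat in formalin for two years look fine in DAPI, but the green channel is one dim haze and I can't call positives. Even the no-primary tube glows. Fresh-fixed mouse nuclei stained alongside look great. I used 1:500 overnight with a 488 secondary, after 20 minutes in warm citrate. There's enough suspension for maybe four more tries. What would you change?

Switch to a far-red secondary such as Alexa Fluor 647. The glowing control points to formalin autofluorescence, which is much weaker there. Two years of fixation has probably masked NeuN too, so strengthen the retrieval.

- First, view a drop without antibodies in both channels. If green is dark, the secondary is sticking, so dilute it, block and wash more.
- Try 0.2 M boric acid, pH 9, at 75°C for an hour, then primary at 1:200 for 48 hours at 4°C. Split off a no-primary control and include mouse nuclei.
- If signal stays weak, try citrate, pH 6, at 95°C for 20 minutes, checking that nuclei survive.
- If haze persists, photobleach under a bright LED in the cold before staining.

Half-size aliquots will stretch your supply. If nothing works, report DAPI totals and get briefly fixed tissue for neuron fractions.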